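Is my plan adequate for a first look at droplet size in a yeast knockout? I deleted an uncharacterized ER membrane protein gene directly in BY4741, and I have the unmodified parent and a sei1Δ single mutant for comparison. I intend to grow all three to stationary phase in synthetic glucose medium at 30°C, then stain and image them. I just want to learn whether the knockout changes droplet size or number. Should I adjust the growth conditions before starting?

Keep your cultures at 30°C and proceed as planned. That temperature causes trouble when yeast cannot make triacylglycerol, as in dga1Δ lro1Δ strains. With only steryl esters to store, they form so few small droplets that even a seipin defect looks slight, and they need a day at 37°C to reveal it.

Your deletion is in ordinary BY4741, which has both DGA1 and LRO1. It makes plenty of droplets, and seipin loss is conspicuous at either temperature. Warming would not enlarge the droplets and would add heat stress as another variable.

Grow at least three independent cultures of each strain, stain with 1 µg/mL BODIPY 493/503, and take stacks spanning whole cells with identical settings. Tally droplets in 100 or more cells per strain and aim for about 1,500 diameters each. Look at the shape of the histograms as well as the averages, because very small and very large droplets can offset each other.

If sei1Δ is clearly abnormal and your knockout matches the parent, you can reasonably report no detectable effect in those conditions.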